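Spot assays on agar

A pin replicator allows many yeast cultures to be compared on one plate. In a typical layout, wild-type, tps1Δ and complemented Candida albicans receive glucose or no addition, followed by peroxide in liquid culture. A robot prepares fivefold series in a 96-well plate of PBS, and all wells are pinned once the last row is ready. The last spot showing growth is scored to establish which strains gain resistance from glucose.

The customary reading compares each stressed row with its unstressed row, which wrongly assumes that any deaths in the wells must cancel. Cells lacking Tps1 can die during 20 minutes in PBS, apparently by hypoosmotic shock. The displacement between rows therefore reflects peroxide survival multiplied by the ratio of their survival in buffer. A fivefold difference in buffer survival shifts the endpoint by a whole spot and can mimic protection.

Validate the wells first. Dilute every strain, under every treatment, in growth medium, PBS and 1 M sorbitol. Wait as long as a full robot run, and at least 20 minutes. Spread aliquots, since spots hide modest losses, and express counts relative to medium. The size of the loss is poorly established and must be measured locally.

Unless it recovers cells poorly, fill all wells with sorbitol and pin promptly. Choose prototrophs with matching markers, and give the mutant a gentler peroxide dose, the same with and without glucose. With these changes together, its apparent benefit from glucose can disappear, so PBS spots alone cannot show that trehalose is unnecessary.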